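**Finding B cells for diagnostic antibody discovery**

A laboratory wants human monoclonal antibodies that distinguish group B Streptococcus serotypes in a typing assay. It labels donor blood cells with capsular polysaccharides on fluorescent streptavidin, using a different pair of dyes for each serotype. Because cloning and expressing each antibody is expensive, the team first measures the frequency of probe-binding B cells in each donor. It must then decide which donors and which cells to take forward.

Probe binding alone can mislead this choice. These capsules bear α2,3-linked sialic acid, which some B cells apparently bind through Siglecs, so their antibodies may be irrelevant. Dump channels, streptavidin decoys and dual labelling all let them through. Incubate cells with 10 µg/mL unlabelled anti-Siglec-9 before adding probes, then select only cells displaying their serotype's two dyes and no other probe dye. Evidence for this block is limited, so verify in a divided sample that it reduces multi-serotype binders while sparing single-serotype cells. For other sialylated glycans, test blockers afresh.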